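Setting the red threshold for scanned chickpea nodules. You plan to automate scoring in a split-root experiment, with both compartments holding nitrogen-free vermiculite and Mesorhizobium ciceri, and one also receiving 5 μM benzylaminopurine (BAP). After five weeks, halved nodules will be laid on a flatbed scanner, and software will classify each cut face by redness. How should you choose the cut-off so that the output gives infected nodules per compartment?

Most people would first adjust the threshold until the software agrees with their own choice of pink nodules. That automates an unreliable judgement. BAP-treated chickpea forms pseudonodules that turn pink at maturity without being infected, and a scanner records their colour too. Their pinkness is known only from looking, so there is no measured cut-off to separate them. Peripheral vasculature won't help, since they develop that as well.

Check the images against stained tissue.

1. Grow separate uninoculated plants with your BAP dose, together with inoculated and uninoculated plants on solvent, all in the same split pots. This shows whether colour misleads in your cultivar.
2. Halve and scan mature structures, keeping track of each one. Pseudonodules sampled young have not yet coloured.
3. Embed a selection, including pink ones, in 3% agarose. Prepare 100 μm sections and stain them with 0.05% toluidine blue at pH 4.4.
4. Mark structures with large, dark purple cells as infected, and those with smaller cells lacking intracellular stain as pseudonodules. Compare these calls with the scans.
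5. Use re-inoculation for unresolved cases or infected-looking cells in uninoculated plants, because the dye isn't selective for rhizobia and sparse infection may go unseen. Treat structures with 1% sodium hypochlorite for 5 minutes, rinse and crush. Culture on Bergersen's Modified Medium for 48 hours at 28°C, then inoculate sterile-grown chickpea. Include true nodules, whose isolates must nodulate. Pink pseudonodules also give bacterial growth, but their isolates produce no nodules. Eliminate any contamination and repeat the experiment.
6. If colour misleads, try sectioning a random sample from each compartment and scaling its total by the infected proportion. Treat the result as provisional, since its reliability where nodules and pseudonodules grow together is undetermined.

Keep the red threshold if every pink structure checked is infected. Otherwise, use the scanner for totals and take infection from the sections.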